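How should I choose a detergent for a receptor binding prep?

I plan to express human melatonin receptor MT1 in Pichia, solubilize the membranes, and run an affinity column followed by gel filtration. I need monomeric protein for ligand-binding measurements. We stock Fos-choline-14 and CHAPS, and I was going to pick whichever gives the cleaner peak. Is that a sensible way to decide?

Best answer: Use both, and keep the CHAPS low. A clean peak would mislead you, because MT1 from Pichia in Fos-choline-14 alone is monomeric but does not bind ligand. In CHAPS alone it binds, but is mainly oligomeric. Adding just 0.1% CHAPS to Fos-choline-14 gives monomers that bind.

Extract at about 2 mg/mL membrane protein with 0.25% Fos-choline-14 and 0.1% CHAPS. Run both columns in 0.1% of each. Include cholesteryl hemisuccinate in all these buffers at roughly a tenth of the detergent weight. Then collect the monomer fraction and assay it. Expect only about a tenth of the protein to bind in a filtration assay, so calculate from measured sites rather than total protein.

You might be tempted to add more of the gentler detergent, since 0.1% is well under its critical micelle concentration of about 0.5%. However, going up to 1% for extraction and 0.5% for purification gives oligomers or aggregates. Make up your buffers with 0.1% CHAPS and keep it there through the last column.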